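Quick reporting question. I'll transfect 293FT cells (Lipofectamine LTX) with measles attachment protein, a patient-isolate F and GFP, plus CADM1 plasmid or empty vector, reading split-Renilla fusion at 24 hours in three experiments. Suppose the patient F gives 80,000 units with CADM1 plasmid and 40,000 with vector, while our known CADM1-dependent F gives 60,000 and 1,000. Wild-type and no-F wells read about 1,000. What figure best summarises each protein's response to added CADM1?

The obvious reading is that patient F fuses well without added CADM1 and doubles with it, while your reference F needs it. Could endogenous CADM1 be propping up the vector wells? If there were much, the dependent F should fuse too, and it sits at background. Patient F might exploit a trace, but that wouldn't alter its response to added CADM1, so the reading holds.

Fold change is awkward, because the reference's 60-fold just divides by background. I'd subtract the 1,000 and report vector signal as a percentage of the CADM1 signal, showing all three experiments. That gives about 49% for patient F and essentially 0% for the reference.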